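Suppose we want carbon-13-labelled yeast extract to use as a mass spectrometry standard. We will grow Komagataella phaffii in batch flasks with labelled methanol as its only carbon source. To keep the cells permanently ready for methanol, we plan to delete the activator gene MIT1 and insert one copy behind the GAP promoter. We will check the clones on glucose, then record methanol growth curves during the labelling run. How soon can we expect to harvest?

Later than you would like. This strain will pass your glucose check and then grow slowly on that expensive methanol. You have all learned to call GAP a strong promoter, but on methanol a single GAP-driven MIT1 makes too little activator. Transcripts for alcohol oxidase and dihydroxyacetone synthase drop. Formaldehyde also hangs about in the culture, and my own suspicion is that its toxicity helps to slow the cells.

So what do you do? If you must have GAP, put in two copies, which gives this yeast its normal growth back. Don't carry that number over to Candida boidinii, where one GAP-driven MPP1 gives no methanol growth and three give only slow growth.

Then verify copy number in two or three clones. Grow them for several days next to a native-promoter strain, feeding only unlabelled methanol at the concentration you intend to use. Should they trail, add a copy and repeat, and should they still trail, go back to the native promoter.

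For our extract, we build the two-copy strain and open the labelled bottle once it keeps pace.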